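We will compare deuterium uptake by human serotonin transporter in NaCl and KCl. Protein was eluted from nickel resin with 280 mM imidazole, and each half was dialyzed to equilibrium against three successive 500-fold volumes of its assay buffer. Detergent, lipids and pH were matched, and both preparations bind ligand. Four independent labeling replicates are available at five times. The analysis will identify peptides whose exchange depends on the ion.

Ion comparisons can be biased when nickel eluate is simply diluted into each buffer. The shared imidazole may then affect only one state: in this transporter, it can enhance exchange in potassium, including in TM10 and the TM12/C-terminal helix, with little consequence in sodium. Here, three rounds of dialysis give a nominal dilution of about a hundred million, leaving negligible imidazole and eluate sodium. The cause of that bias is absent, so we will compare the two states directly, without add-back controls.

For each peptide and labeling time, we will calculate ΔD as mean uptake in KCl minus mean uptake in NaCl. Its standard error will be √(s²K/4 + s²Na/4), where each s is the replicate standard deviation in that salt. We will derive the significance threshold from our replicate error and give most weight to differences exceeding it at consecutive times.

Qualifying peptides will be mapped onto the structure and reported as effects of replacing sodium with potassium. Peptides in TM10 and TM12 will be held to the same criteria as all others.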